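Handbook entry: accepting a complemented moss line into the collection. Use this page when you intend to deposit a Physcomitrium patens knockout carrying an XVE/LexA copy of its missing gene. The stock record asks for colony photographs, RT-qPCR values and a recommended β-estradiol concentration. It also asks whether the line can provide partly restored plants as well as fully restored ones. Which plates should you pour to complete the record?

Moss can pass through several rescue states below 1 nM estradiol, yet some lines reach maximal induction only near 1 µM.

1. Pour 0, 0.02, 0.2, 0.4 and 0.9 nM and 1 µM plates to cover both possibilities.
2. Judge low doses by appearance, which separates plants that RT-qPCR may not.
3. Try narrower intervals wherever appearance changes, since a twofold step can matter.
4. If 1 µM increases expression or rescue, titrate upward from 1 nM to find where the gain occurs.
5. Record a plateau or failure only after examining both ranges.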